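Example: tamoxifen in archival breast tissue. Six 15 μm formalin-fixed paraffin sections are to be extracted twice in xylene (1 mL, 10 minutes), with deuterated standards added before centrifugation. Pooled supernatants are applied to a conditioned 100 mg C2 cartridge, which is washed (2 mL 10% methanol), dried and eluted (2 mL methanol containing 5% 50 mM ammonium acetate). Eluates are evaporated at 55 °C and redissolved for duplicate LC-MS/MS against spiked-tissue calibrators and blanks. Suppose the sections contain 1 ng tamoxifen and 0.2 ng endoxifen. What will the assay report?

Loading in waxy xylene raises the possibility of breakthrough, since it allows little hydrophobic retention. However, C2 silica has accessible silanols that can hold these amines. Moreover, the deuterated standards enter before the cartridge, so subsequent losses reduce analyte and standard together, preserving their ratio. Earlier losses should be modest, because thin sections are extracted twice in a good solvent.

Clean-up losses would matter only if the peaks became too small to quantify. Even 10% recovery would leave 100 pg tamoxifen and 20 pg endoxifen, ordinarily measurable by sensitive LC-MS/MS. Read against the spiked-tissue calibrators, the duplicates should therefore report approximately 1 ng tamoxifen and 0.2 ng endoxifen.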